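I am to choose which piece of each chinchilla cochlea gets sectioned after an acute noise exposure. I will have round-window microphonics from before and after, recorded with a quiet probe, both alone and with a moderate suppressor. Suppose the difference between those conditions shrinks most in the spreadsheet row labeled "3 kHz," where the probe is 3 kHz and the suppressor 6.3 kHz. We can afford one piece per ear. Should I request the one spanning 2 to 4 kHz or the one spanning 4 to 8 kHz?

Going by the row label would send the histologist about an octave too far toward the apex. The response is measured at 3 kHz, but subtraction reveals only what the suppressor changed, and that residual reflects function near the suppressor's place. This row is about 6.3 kHz.

Before ordering, I need to confirm that the spreadsheet subtracts vectors, keeping both amplitude and phase. I will estimate noise from half the difference between repeats and keep rows whose baseline residual exceeds it by more than 6 dB. Then I will replot the changes against suppressor frequency.

Would it be simpler to ask for nearly equal tones, so that the labels match the places? That would cost signal. With a 4-kHz probe, a nearby suppressor leaves a residual about 18 dB below the probe-alone response, against about 8 dB below at our ratio of 2.1. Our spacing also locates acute mid-frequency trauma in chinchillas, so I will keep it.

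If the dip survives the noise check, I will request the 4-to-8-kHz piece.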